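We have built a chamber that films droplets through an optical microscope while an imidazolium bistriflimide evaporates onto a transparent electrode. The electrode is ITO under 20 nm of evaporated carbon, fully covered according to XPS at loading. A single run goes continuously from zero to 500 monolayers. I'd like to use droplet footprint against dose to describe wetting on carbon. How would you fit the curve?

Establish how much of the movie shows carbon before fitting it. This kind of liquid can push the coating aside by around 200 monolayers, whatever XPS showed at loading, and your optics could miss the openings. That figure is only a guide, so stop separate runs at 25, 50, 100, 150 and 200. Examine each by high-magnification SEM beside uncoated ITO, seeking matching grain texture and shrunken carbon between droplets. Fit only up to the last undamaged dose, avoiding the coating's rim. Later frames may mix wetting with breakup of the film.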